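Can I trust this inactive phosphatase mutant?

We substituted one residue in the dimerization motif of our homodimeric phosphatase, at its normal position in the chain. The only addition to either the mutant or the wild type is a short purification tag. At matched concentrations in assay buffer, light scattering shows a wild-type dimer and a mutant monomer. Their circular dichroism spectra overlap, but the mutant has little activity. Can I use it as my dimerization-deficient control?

Data like these arise when a substitution sits in both halves of a symmetric interface and weakens it enough to separate folded subunits. The same substitution can fail as a control in an extra, tethered copy of the motif, which meets an intact site at high local concentration and may still bind. That design calls for a scramble.

Your protein contains no extra copy, so go ahead. Compare mutant and wild-type rates at the concentrations you checked by scattering, and report that the results support a requirement for the dimer interface.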